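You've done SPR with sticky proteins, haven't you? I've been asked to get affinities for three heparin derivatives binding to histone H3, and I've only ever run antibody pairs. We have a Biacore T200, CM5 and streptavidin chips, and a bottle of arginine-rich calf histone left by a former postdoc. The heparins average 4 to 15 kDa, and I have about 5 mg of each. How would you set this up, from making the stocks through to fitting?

I haven't run instruments myself, but I'd start by buying recombinant H3. Arginine-rich histone is a mixture that can be mostly H4, H2A and H2B. These all bind heparin too, so it can't give an H3 affinity.

I'd use solution competition, which compares all three derivatives unmodified on one surface. Make 1 mM heparin stocks in water using their average masses. Dissolve H3 at 1 mg/mL (about 65 µM), spin it, and freeze aliquots in low-binding tubes. Run at 25 °C in HBS-EP+, adding 1 mM DTT for H3's cysteines.

Capture 20 to 50 RU of end-biotinylated heparin on a streptavidin chip, with a biotin-blocked reference. Inject about 1 to 200 nM H3 at 50 µL/min for calibration, regenerating with 2 M NaCl. Check the raw reference trace first, and if H3 sticks, raise NaCl to 250 mM throughout.

Preincubate around 25 nM H3 with threefold heparin dilutions from 10 µM down to sub-nanomolar, in triplicate. Double reference, convert responses to free H3, and fit IC50s or the solution affinity model. Report apparent values with the salt concentration, in both molar and mass units, because longer chains bind several histones.

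If sticking persists, amine couple about 500 RU of H3 to CM5 and flow the heparins, fitting steady state if they plateau. That is simpler, but coupling consumes lysines that heparin binds.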